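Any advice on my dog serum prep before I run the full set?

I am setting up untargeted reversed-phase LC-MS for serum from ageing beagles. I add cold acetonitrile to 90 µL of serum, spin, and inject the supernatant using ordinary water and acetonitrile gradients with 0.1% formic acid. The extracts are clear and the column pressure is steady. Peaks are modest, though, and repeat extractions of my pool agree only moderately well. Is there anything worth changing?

Best answer: Make the serum 1% (v/v) formic acid before precipitating it. Vortex your 90 µL with 10 µL of 10% acid, keep it briefly on ice, then add 400 µL of cold acetonitrile. This tends to strengthen both polarities and tighten replicates, chiefly in positive mode, possibly by freeing metabolites from proteins. A lower dose falls short. Your acidic gradient cannot substitute, and neither can acid added to the supernatant, because the pellet is already gone. Evidence is limited, so compare five pool extractions each way, checking intensity, variation and your key analytes.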